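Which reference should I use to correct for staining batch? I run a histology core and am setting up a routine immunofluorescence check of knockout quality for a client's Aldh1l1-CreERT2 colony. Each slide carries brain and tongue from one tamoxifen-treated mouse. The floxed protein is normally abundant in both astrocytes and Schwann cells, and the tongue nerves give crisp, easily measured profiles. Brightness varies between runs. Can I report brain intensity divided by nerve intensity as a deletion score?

Most people would take that ratio, reasoning that an astrocyte driver leaves nerves alone. But your denominator may fall too. Aldh1l1 is detected in S100-positive Schwann cells in tongue, and this line can significantly reduce a floxed protein in tongue nerves. The ratio would then understate brain deletion, and you could reject well-induced animals.

Instead, mount tissue from a tamoxifen-treated Cre-negative littermate on every slide. Compare brain with brain and nerve with nerve. Select bundles using a separate nerve marker so that faint ones stay in the sample, measure background-subtracted intensity within the glial area, and report one average per tissue per mouse.

Tell the client to expect some nerve reduction. Its size is uncertain, because the evidence comes from one floxed protein and the colocalization from tumor-bearing tissue. Healthy tongue may differ. Check this colony with an Aldh1l1 and S100 co-stain and, if available, a Cre reporter scored in SOX10-positive nerve cells. Even if the nerves stay bright, confirm brain induction and test nerve DNA before describing them as unrecombined.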